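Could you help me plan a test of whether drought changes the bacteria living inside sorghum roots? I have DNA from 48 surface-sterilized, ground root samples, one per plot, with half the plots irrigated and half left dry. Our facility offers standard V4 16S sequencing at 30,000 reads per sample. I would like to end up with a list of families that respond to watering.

Your list depends on getting enough bacterial reads. Standard primers also amplify chloroplast and mitochondrial genes, which could consume 80–99% of that run.

Sequence a pilot with the chloroplast-discriminating V5–V7 primers 799F/1193R, cutting the bacterial band away from the longer mitochondrial one. Classify the reads and calculate f, the bacterial fraction. Labs get mixed results, from almost no host to over 90%, so check your roots.

If host reads are scarce, keep that protocol. Otherwise, design blocking oligos that match the offending organelles' rRNA genes exactly and bacteria poorly. Each needs a 3′ C3 spacer to prevent extension and a melting temperature above the primers'. Add them to the first PCR, starting at five to ten times the primer concentration, and retain size selection. Sequence about three extracts with and without blockers, plus a blank, checking for improved f and lost taxa.

Order at least D/f quality-filtered reads per sample, using your lowest f and the bacterial depth D where rarefaction flattens. Then compare families, with both watering treatments processed identically.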